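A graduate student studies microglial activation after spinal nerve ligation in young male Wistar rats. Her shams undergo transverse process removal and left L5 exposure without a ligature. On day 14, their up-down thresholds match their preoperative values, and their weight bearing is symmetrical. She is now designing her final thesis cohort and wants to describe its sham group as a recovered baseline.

**1. Do her present measurements establish recovery?**

They do not. Up-down testing stays near threshold and records only whether a paw withdraws, while weight bearing reflects ordinary loading. Both can be normal in a sham whose operated-side paw reacts excessively to already painful forces. This hyperalgesia can persist two weeks after nerve exposure with bone removal.

**2. What should she measure and calculate?**

She should grade response intensity well beyond threshold in ligated, sham and age-matched naive rats, testing both hind paws preoperatively and at the endpoint. She applies ascending plantar filaments from about 0.008 to 100 g, five times each and at least five seconds apart, noting passive lifting. No response earns 0, slight contraction without movement 1, withdrawal 2, moving the body away 3, and licking or biting 4.

After averaging by filament, she finds threshold by linear interpolation at a score of 1.2. She then integrates max(mean score − 1.2, 0) over force, from each paw's preoperative threshold to the strongest filament. Using identical limits and scales in both sessions excludes previously innocuous forces. Hyperalgesia is endpoint area minus preoperative area, floored at zero. Since flooring raises even naive means, she also examines signed changes.

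**3. When may she call the shams recovered?**

The confidence interval for the operated-side sham-naive difference must exclude a meaningful excess, based on naive test-retest variability. Kruskal-Wallis and Dunn's tests can compare the groups, but nonsignificance in a small cohort is insufficient. Ligated rats should score high and right paws should show no excess. Thresholds and dynamic weight bearing are reported separately.

If shams remain hyperalgesic, she should call them surgical controls or consider waiting until four weeks, collecting naive tissue either way. Support for this effect is thin and inconsistent across laboratories, so she must check her own animals.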